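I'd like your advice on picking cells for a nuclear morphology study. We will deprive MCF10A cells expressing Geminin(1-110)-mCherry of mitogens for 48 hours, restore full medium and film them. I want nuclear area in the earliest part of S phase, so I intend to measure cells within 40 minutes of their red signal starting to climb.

That window will include cells without detectable synthesis. In this first cycle, median EdU appears about an hour after the climb begins, whereas in cycling cells they roughly coincide. The hour is a thinly supported population figure, and whether replication starts late or slowly is unresolved.

First film released and cycling cells, calling onset identically. As they enter S phase, pulse with 10 μM EdU for 15 minutes, fix and stain. Match cells to traces and plot median EdU against time since onset. Unless replicates show EdU rising at onset, describe your selection as "just after APC/C-Cdh1 inactivation".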